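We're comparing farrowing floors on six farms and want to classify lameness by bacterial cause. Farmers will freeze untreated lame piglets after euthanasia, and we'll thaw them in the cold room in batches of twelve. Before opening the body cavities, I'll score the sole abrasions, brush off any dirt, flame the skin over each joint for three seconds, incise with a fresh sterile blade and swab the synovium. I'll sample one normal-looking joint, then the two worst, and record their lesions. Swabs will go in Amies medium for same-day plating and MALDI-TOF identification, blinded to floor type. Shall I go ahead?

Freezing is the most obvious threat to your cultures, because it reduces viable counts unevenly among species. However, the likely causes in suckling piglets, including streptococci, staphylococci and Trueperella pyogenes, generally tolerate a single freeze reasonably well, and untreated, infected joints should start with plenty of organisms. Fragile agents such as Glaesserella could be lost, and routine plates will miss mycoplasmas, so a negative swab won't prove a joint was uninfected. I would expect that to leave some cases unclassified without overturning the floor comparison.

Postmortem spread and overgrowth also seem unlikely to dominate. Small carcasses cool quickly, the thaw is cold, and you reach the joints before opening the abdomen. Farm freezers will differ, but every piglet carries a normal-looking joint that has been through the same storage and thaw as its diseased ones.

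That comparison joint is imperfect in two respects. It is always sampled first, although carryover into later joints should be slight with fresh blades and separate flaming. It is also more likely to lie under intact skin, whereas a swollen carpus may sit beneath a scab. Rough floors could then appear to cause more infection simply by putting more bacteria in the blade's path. So what shows that three seconds of flame actually cleans that path? Heat so brief may miss organisms in hair, folds and scabs. How often it fails cannot be worked out, and the estimate rests on a small amount of experimental evidence: in frozen and thawed piglets, flaming alone tends to leave mixed flora in more than half of joint cultures. That can hide a pathogen or make a skin resident such as Staphylococcus hyicus look like the cause. Your comparison joint could reveal the problem, but would not recover the lost diagnosis.

Change the preparation before you start. After brushing, disinfect the skin with 70% alcohol, let it evaporate, move the bottle and wipes away, and then flame and incise. This appears to reduce contamination considerably without eliminating it. From the first batch, count the proportion of mixed cultures separately for affected and normal-looking joints. Assign a cause mainly where a joint with lesions gives moderate or profuse pure growth of a pathogen that is uncommon in the controls.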